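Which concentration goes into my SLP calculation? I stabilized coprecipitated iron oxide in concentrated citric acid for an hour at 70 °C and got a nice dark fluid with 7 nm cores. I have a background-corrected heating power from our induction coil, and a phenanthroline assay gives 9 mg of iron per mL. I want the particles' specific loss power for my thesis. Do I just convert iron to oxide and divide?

That could understate SLP about twofold. Hot citric acid often leaves around half the iron as complexes and tiny fragments, which your assay detects but which hardly heat.

Instead, measure a frozen aliquot's magnetic moment up to 5 T. Subtract the water and holder background, then extrapolate the straight high-field portion to zero field to get m₀. Your magnetic oxide concentration is c = m₀/(σ × aliquot volume), with σ about 50 A·m²/kg for your cores. Use SLP = power/(c × heated volume). Keep the assay as a cross-check: 0.70c divided by total iron concentration is the magnetic fraction.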